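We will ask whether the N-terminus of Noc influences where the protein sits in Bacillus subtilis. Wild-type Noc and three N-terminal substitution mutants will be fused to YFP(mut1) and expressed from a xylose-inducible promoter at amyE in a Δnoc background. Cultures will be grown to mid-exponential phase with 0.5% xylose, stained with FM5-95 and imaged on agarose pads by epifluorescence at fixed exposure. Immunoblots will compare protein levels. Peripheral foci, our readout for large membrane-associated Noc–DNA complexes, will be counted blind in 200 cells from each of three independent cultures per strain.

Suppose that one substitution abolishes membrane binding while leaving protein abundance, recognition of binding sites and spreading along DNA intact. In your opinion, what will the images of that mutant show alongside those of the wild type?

I start with what holds a focus at the periphery. Noc loads at its binding sites, spreads onto neighbouring DNA and clusters enough weak N-terminal membrane anchors to hold that DNA at the membrane. If only the anchor fails, the protein should stay on the chromosome.

Could the surviving complexes be mistaken for peripheral foci? The nucleoid lies close to the membrane, and epifluorescence resolves only about 250 nm, so a few might be. However, dozens of untethered complexes within one nucleoid should mostly blur together, which looks different from discrete spots along the FM5-95 outline. I also wonder whether xylose induction could supply enough free protein to hide the pattern. That background would have to swamp locally concentrated complexes, which seems unlikely and would be obvious in the wild type.

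Assuming YFP is on the C-terminus, leaving the anchor free, I expect the wild type to show nucleoid-associated fluorescence with distinct foci at the overlying membrane. The mutant should show diffuse or mottled nucleoid fluorescence, possibly with some internal puncta, but few or no peripheral foci, despite a similar immunoblot signal. Its low count would reflect loss of tethering, with the Noc–DNA complexes still present.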